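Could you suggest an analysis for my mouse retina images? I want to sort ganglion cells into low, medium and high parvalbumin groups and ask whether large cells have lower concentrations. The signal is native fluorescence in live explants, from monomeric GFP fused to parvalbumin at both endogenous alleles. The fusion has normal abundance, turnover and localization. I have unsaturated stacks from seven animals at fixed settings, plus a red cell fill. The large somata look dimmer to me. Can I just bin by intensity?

Yes, you can. Brightness rankings need extra confirmation when they come from immunostaining, because an antibody can recognize the correct cells while detecting its target less efficiently in some types. Your light comes directly from a tag on the endogenous protein, so there is no antibody binding to vary. The signal also follows parvalbumin itself, unlike that of a Cre reporter driven by a separate promoter.

Go ahead with ordinary quantification. Outline somata in the red channel and measure mean GFP intensity in a central optical section, at comparable tissue depths. Subtract local background. Use means because summed intensity grows with cell size, and your question concerns concentration.

Split the positive cells from each retina into thirds and tabulate soma size by group. For the main test, keep intensity continuous, estimate the slope of log intensity against soma diameter in each mouse, and report the average slope with a confidence interval across the seven animals. If it is convincingly negative, you can conclude that larger cells have lower parvalbumin concentrations.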